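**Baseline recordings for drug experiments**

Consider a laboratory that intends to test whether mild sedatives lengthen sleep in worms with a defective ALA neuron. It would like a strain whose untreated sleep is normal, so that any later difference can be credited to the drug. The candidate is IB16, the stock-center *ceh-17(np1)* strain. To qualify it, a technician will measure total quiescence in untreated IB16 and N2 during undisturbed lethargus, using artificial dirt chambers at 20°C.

IB16 can pass this qualification without being a normal sleeper. Under these conditions, *np1* reduces quiescence by shortening sleep bouts and prolonging motion bouts, but the stock's genetic background conceals the reduction until the strain is outcrossed. A drug comparison with N2 would then mix the effects of the compound, the mutation and the background. Qualify the strain in four stages.

**Genotyping.** Run allele-specific PCR for *fln-2(ot611)* on both the candidate and the control. IB16 carries this nonsense allele. It has not been shown to be the suppressor, however, and its absence is no guarantee of a suitable background.

**Scoring.** Acquire images at 2-second intervals. An animal is quiescent when it moves less than 1% of its body size between images. A quiescent stretch exceeding 6 seconds is a sleep bout, and the remaining stretches are motion bouts.

**Bout analysis.** Match every sleep bout to the motion bout just before it. Test whether sleep duration rises with motion duration, then compare that trend with the control's. Wild-type animals compensate for longer activity with longer sleep. No such compensation is detectable in *np1* animals before or after outcrossing, so this stage exposes a defect that the stock's totals miss. It comes before the crosses because it requires no new recordings.

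**Outcrossing.** A mutant that carries *ot611*, or that combines normal totals with a flat trend, should be backcrossed for several generations to a wild type free of the allele. Select descendants that have *np1* and lack *ot611*, and assay them alongside both parent strains. This uncovers the deficit without anyone having to identify the suppressor, and total quiescence becomes informative again.

It remains unknown whether the same concealment occurs in other arenas, so repeat the three-strain comparison if dosing requires a move to multiwell plates. For the sedative experiment, adopt the outcrossed line and measure each drug's effect against that line's own, lower, untreated baseline.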